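If you were a pharmacologist, you would assume that a dose which abolishes a signal once will do so again. Take LDN-193189. It stops the growth factor BMP from activating the messenger proteins SMAD1/5, yet only weakens their activation by TGF-β, possibly because the inhibited receptor still hands them to a neighbour.

Or take flies, where the repressor Gal80 is used to shield chosen neurons from the activator Gal4. A line that ought to cover those neurons can still let a Gal4 reporter glow in them, probably for want of enough repressor. The machinery differs, but in both cases the blocker is present and the block is partial.

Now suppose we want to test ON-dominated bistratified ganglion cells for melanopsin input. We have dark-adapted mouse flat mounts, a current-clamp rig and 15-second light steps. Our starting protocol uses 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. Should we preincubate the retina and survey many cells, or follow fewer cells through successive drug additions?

The survey takes the blockade on trust, and an unmeasured remainder always looks independent of the thing you blocked. DNQX is our inhibitor or repressor, and OFF bipolar input is our glowing reporter. We could end up counting cone responses as melanopsin responses.

Indeed, with these three drugs a cell can still hyperpolarize throughout the light and burst afterwards, probably because some GluK1 kainate receptors escape. Not every lab finds this, and population spike records may hide it, so check your own voltage traces.

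Follow the fewer cells, then, and add one more stage. Record in control medium, then L-AP4, then with D-AP5 and DNQX, and finally with 1 μM ACET to block GluK1. Run a time-matched control without ACET. At each stage, compare the last five seconds with baseline. OFF leakage largely disappears in ACET, so reserve melanopsin for a slow depolarization that grows with intensity and survives it.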